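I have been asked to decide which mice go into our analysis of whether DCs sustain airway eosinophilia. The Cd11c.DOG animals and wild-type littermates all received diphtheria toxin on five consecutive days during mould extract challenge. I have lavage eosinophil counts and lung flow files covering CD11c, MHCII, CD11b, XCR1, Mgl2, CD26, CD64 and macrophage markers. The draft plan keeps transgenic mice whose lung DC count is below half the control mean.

That rule could discard every successfully depleted mouse. Under repeated dosing in inflamed lung, CD64+ inflammatory DCs can exceed control numbers enough to keep both MHCII+CD11c+ and CD11b+ totals from falling. I will count those CD26-low cells separately and base inclusion on XCR1+ cDC1s and CD26-high Mgl2+ cDC2s, summarising each as 1 − (mean treated count / mean control count). Evidence for the offset is narrow, so I will check whether gains balance losses here. Only then will I interpret eosinophilia, remembering that alveolar macrophages are targeted too.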